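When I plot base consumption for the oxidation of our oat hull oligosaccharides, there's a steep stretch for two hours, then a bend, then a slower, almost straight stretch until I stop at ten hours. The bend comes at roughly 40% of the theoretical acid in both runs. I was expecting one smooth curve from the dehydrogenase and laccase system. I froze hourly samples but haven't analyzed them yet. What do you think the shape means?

Most likely the enzyme uses up its preferred sugars, about 40% of the reducing ends, then moves on to poorer ones, probably the shortest or most substituted. A bend at the same conversion fits that, although two identical runs can't exclude something failing at two hours.

Analyze the 0, 1, 2, 3 and 10 hour samples first, by HPAEC or HILIC, heating them as you thaw them so the reaction doesn't restart. Follow each sugar and its acid, since longer chains may go first in a mixture even when their individual kcat/Km values are similar to those of shorter ones.

- If some peaks vanish by the bend while others persist, it is substrate preference and nothing is wrong. Allow more time or add dehydrogenase. If branched species linger, try an arabinofuranosidase pretreatment.
- If good substrates remain and everything slows together, suspect lost laccase activity or mediator, and feed whichever is failing in portions. Many fungal laccases struggle near neutral pH.
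- If regeneration is fine, the dehydrogenase may be inactivated or inhibited by product. More dilute base and better mixing help prevent damage from local high pH.

If the samples are ambiguous, split the next run after the bend and give separate portions fresh substrate, laccase, mediator, dehydrogenase or more air. Whichever restores the steep rate points to the limit. Compare measured conversion with base consumed too, since slow lactone hydrolysis makes titration lag behind oxidation.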